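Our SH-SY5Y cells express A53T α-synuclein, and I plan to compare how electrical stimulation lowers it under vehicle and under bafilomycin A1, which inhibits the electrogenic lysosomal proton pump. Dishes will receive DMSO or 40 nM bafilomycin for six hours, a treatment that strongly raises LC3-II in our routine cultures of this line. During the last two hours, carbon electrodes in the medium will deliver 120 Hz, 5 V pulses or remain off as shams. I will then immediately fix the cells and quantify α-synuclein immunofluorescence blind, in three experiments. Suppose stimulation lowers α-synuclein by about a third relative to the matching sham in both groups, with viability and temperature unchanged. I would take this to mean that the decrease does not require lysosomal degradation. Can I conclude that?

The inference requires lysosomal degradation to remain blocked in the stimulated dishes throughout the last two hours.

DMSO is matched, and unchanged viability and temperature exclude cell death and heating. Bafilomycin may raise baseline α-synuclein, but each group has its own sham. The pulses might conceivably drive protons into lysosomes in place of the pump, yet a field of about 5 V/cm produces less than a millivolt across such an organelle, against the roughly 150 mV equivalent of its normal pH gradient. That route is negligible.

The electrodes, however, do more than deliver current. Carbon adsorbs hydrophobic compounds, and bafilomycin is a hydrophobic macrolide present at only about 25 ng/mL, so even modest binding could remove much of it. Pulses of 5 V can also drive electrode reactions, generating oxidants and local pH changes that could destroy the drug without killing cells. The shams would share passive adsorption but not this electrochemistry, and neither would be evident from α-synuclein staining.

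The LC3-II response does not settle the matter, because it comes from routine cultures without working electrodes. Four hours of pretreatment helps, since bafilomycin binds tightly and its effect may outlast its removal. However, persistence at this dose is unmeasured, and electrodes present from the start could weaken the pretreatment too. If proteolysis resumed, an entirely lysosomal mechanism could lower α-synuclein in both groups. Measuring LC3-II in those dishes would also be ambiguous, as it could remain high from the earlier block.

The conclusion therefore does not yet follow. The experiment should include parallel vehicle and bafilomycin dishes, both stimulated and sham, assayed for lysosomal proteolysis during the final two hours, for example with a live-cell cathepsin substrate. Only if bafilomycin still suppresses that activity under stimulation would the result show that the decrease can occur without lysosomal degradation.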